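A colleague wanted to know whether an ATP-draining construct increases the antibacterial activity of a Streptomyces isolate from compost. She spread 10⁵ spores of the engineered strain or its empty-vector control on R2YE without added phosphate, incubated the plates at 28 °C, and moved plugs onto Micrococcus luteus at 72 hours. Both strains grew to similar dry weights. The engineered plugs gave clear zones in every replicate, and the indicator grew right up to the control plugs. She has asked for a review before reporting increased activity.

A hasty report would go wrong if it turned these zones into a fold increase. Diameter follows roughly d = a + b·log₁₀(C), where C is concentration, and a control with no zone supplies no usable diameter. Her claim is only that activity rose, and the plates support it.

The inoculum deserves a moment's thought. Crowded lawns can switch on antibiotic production, probably by exhausting nutrients, so that the control catches up with an ATP-drained strain. When both give large, similar zones, the comparison should be repeated at about 10³ spores per plate. Here, however, the indicator reaches the edge of the control plugs. There is no background activity hiding the construct's effect, and she has no reason to replate more sparsely.

She should go ahead and report the diameters, their spread and the matching dry weights, describing control activity as undetectable under these conditions. Results on plating density are mixed between laboratories, so she should state her inoculum and check that the control stays inactive in her usual independent repeat.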